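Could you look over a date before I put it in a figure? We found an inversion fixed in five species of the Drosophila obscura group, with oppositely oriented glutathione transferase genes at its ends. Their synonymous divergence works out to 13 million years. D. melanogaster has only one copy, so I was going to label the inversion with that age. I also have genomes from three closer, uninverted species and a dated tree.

Label it with a range instead, running from your five carriers' common ancestor back to their split from the nearest uninverted species. The gene could have duplicated in tandem after melanogaster diverged, with the inversion later flipping one copy. That imitates staggered-break duplication and is too common to reject as less parsimonious. Check your three closer genomes for adjacent copies, and align the breakpoints. Unless shared noncoding sequence or gene fragments support one event and the date fits your range, call 13 million years a rough upper limit, provided gene conversion has not continued since inversion.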